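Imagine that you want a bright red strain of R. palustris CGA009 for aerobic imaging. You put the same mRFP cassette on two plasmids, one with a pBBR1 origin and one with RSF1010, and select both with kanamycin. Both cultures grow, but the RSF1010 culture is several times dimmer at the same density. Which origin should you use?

Calling RSF1010 the weaker origin would overlook the selection. Kanamycin can sustain the first construct while leaving the second below one copy per chromosome. With gentamicin, expect RSF1010 to reach tens of copies.

So switch markers and compare again at 300 µg/mL gentamicin. For each construct, use qPCR on mid-exponential total DNA to divide marker copies by chromosomal dxs copies, rejecting values below one. Verify also that wild type stops growing promptly and yields no survivors after ten days on drug-free plates. One successful plasmid cannot validate the next.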